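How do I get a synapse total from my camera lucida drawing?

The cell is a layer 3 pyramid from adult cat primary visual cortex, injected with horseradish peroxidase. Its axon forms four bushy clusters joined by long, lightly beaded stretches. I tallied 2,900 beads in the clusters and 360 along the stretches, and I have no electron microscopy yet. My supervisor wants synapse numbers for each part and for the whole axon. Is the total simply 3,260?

It is closer to 3,100, and the whole difference falls on the long stretches. Beads in clusters are almost always synaptic. Between clusters, only about half are, because the rest are swellings with mitochondria and no vesicles.

Apply S = N × p to each part, where N is your tally and p is the fraction forming synapses. With p ≈ 1, the clusters have about 2,900 synapses. With p ≈ 0.55, the stretches have about 200. Letting that second fraction run from 0.4 to 0.7 gives roughly 145 to 250. Although the total barely moves, reporting 360 for the stretches would be about 1.8 times too high.

Use the correction whether or not the stretches look myelinated. Also note your size cutoff, because including more of the tiniest beads probably changes p.

Little material underlies these factors, so the real uncertainty could be wider. When you get microscope time, follow beads of all sizes from both parts of several cells through serial sections. Score vesicles and postsynaptic densities, keep the negative beads in the denominator, and compare cells before pooling.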